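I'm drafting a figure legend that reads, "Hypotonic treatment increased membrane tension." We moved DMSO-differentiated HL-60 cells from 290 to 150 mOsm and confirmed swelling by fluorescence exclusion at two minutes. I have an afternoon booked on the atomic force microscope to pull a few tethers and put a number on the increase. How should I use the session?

Hold that legend, and prepare for a force ratio near 1.0. Your cells can nearly double their volume without detectably tightening, probably by smoothing out surface folds. Choosing low-tension cells won't guarantee a rise either.

Other groups disagree about this response, so check it directly. Probe each cell before dilution and two minutes afterward, and interleave isotonic shams. A few pulls may be inconclusive, so choose a meaningful increase, perhaps 15%, and collect enough pairs to resolve it. Unless force rises, write "Cells swelled without a detectable increase in tether force," and give the confidence interval.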